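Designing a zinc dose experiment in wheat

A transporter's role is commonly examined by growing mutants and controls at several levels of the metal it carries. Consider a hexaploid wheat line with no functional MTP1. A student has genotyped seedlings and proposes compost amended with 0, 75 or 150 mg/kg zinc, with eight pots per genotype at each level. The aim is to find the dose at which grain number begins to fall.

The untreated compost is already toxic to this genotype. Its nodes fail to retain surplus zinc, floral concentrations roughly triple, and both male and female organs fail. Every knockout treatment should therefore yield nothing, however well replicated. Soil with half the zinc restores height but not selfed seed.

A fertile baseline must be established first.

1. Wash seedling roots free of all compost, and set both genotypes in sand and perlite mixed equally by volume.
2. Prepare a base of 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, buffered with 2.5 mM MES at pH 5.8.
3. Add 0.005 µM ZnSO₄ for the baseline, and pilot rising doses in separate pots.
4. Apply three times weekly to maturity, then count grains.

The fertility threshold is unknown, and the baseline derives from a single cultivar, so the pilot must confirm that baseline knockouts yield like their siblings.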